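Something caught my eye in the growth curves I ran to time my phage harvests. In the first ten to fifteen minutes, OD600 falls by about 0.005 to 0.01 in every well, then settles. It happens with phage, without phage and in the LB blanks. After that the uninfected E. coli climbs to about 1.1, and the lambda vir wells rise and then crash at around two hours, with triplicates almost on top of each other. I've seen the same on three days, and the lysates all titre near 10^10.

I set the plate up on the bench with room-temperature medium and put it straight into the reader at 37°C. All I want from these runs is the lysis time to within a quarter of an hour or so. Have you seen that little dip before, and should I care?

That little dip is a common warm-up artefact, and you needn't care about it for this purpose. Since it appears in the LB blanks, it isn't coming from the cells or the phage. Your plate takes ten to fifteen minutes or so to approach 37°C, and during that time slight lid fogging can clear, small bubbles disappear and the meniscus settles, any of which can shift OD by that much.

It is under 1% of your full growth signal and finishes long before lysis. With tight triplicates, the same timing on three days and lysates near 10^10, your runs are working well.

For a tidier plot, subtract the mean blank at each time point. Prewarming the plate and medium should also shrink the dip, but may bring lysis slightly earlier, so I'd keep your current routine. Read every five minutes or so, use the same definition of lysis time throughout, such as the point where OD falls to half its peak, and harvest once the crash levels off.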